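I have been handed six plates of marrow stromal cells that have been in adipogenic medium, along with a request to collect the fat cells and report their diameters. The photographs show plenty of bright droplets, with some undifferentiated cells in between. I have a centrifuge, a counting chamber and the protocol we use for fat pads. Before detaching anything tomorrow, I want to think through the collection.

Adipocytes grown in culture may sink or float, and nobody knows why cultures differ. Skimming alone could therefore lose mine. Six-day OP9 pellets can hold every stage, about 7–40 µm, with many cells above 35 µm, whereas human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floaters.

I will save an unspun aliquot, spin gently, and inspect the surface, supernatant and pellet for nucleated, lipid-rich cells. Nothing gets discarded until I have compared counts and diameters with that aliquot. I will harvest and wash any floating layer, or sort gently by size if the adipocytes sink or I need defined sizes.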